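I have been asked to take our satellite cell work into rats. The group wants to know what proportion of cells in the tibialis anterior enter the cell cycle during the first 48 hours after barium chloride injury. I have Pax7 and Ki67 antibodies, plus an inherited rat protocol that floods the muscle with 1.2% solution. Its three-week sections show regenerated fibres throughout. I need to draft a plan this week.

My first decision is volume. In mice, 50 µL causes massive early satellite cell loss and holds back division, making 10 µL preferable even though it also removes about half. The gap closes later, so those three-week slides cannot tell me whether flooding is suitable here. I could end up calling rat cells slow when my injection had slowed them.

I cannot simply copy 10 µL either. The mouse evidence is thin, and a rat muscle is much larger. I will hold the concentration at 1.2% and pilot the inherited volume against smaller ones, perhaps a fifth and a half, with approved anaesthesia and analgesia.

At 18 and 48 hours, I will count Pax7-positive cells per whole section and divide by counts at matching levels in uninjured rats. I will score Ki67 alongside, remembering that it marks cycling without proving division. I also need to map damage along the muscle, because spared tissue would pull that percentage down.

I will adopt the smallest volume that injures reliably with good needle placement, and report cell numbers with every percentage.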